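A seedling root on rapamycin agar slows down, but within a day or two it can be growing normally again, possibly because the drug precipitates. Measure its length only at the end of the week, and you'll call the plant barely sensitive.

Likewise, after a dose that injures a mouse's heart, blood markers can rise and fall before the animal looks ill, probably because leakage subsides and the markers clear. Bleed only sick mice and you miss the damage. Both effects expire before anyone looks.

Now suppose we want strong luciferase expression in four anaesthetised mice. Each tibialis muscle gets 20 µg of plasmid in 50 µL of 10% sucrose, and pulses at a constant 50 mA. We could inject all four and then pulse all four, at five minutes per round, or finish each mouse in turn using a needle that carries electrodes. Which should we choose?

Notice that one schedule separates a disturbance from the step that relies on it, giving the body time to undo it. Our counterpart of the slowed root is lowered conductance, which strengthens the field at fixed current. Working in rounds is like waiting for the mouse to sicken, and you'd conclude that sucrose adds nothing.

The speed is something you have to be told. Probably through ion entry and fluid dispersal, the drop shrinks by about 40% in a minute and disappears by five. That first minute roughly halves expression. So take each mouse in turn. Arm the stimulator beforehand, allow twice the baseline voltage, and fire as soon as the injection ends.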